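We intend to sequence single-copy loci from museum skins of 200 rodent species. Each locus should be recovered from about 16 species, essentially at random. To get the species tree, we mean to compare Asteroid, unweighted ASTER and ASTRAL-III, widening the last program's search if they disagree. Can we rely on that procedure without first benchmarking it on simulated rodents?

Yes, because it checks the search on your own data.

1. Recovering 16 of 200 species leaves 92% missing. Hybrid weighted ASTRAL's simulated lead over ASTRAL-III at 20–60% already reverses, unexplained, at 80%.
2. ASTRAL-III draws candidate splits from gene trees, and with such fragments it can omit good ones.
3. Adding candidates cannot lower the best attainable quartet score, so any increase exposes an inadequate search.

Therefore, run all three. If they disagree, give ASTRAL-III Asteroid's splits, accept a higher-scoring rerun, and call lingering conflicts uncertain.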